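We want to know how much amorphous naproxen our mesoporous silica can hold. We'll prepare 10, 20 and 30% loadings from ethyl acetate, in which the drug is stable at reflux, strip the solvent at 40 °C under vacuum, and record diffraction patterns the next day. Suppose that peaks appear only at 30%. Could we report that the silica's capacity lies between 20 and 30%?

You would be assigning to a material a limit reached by one preparation route. Leftover crystals can mean that a host is full, or that the solution saturated before the host could fill, which cooler liquids tend to do sooner. Your vacuum evaporation might thus strand naproxen beside vacant pores and understate capacity. You could claim a limit only for that procedure.

Whether naproxen behaves this way needs testing. Fenofibrate does keep crystals after evaporation at 40 °C and does better from boiling solvent, probably by remaining dissolved during adsorption, so temperature should be settled before loading. Repeat the 30% batch at atmospheric pressure and 77 °C, withholding vacuum until the liquid has vanished, then dry for 30 minutes below 10 mbar. Examine it by calorimetry as well as diffraction. If the crystals disappear, continue the series upwards using the hot method.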